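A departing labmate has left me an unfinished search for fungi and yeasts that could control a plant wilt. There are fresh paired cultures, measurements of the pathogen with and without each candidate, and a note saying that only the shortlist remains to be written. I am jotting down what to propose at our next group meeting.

I recommend that we test the pathogen's recovery on fresh medium, then shortlist on recovery and inhibition together. Killing can come after a colony has reached a good size, so the inherited measurements could put lethal candidates anywhere in the order.

In practice, I take matching plugs from the same part of every pathogen colony, controls too, without touching the candidate. After the control transfers grow out, which could take a fortnight, I report each plug's outgrowth as a percentage of theirs. Full outgrowth means the effect was temporary. None suggests a kill, though I must flag transfers where the candidate appears instead.

I will ask for time to cover two or more pathogen strains in triplicate, because one strain's death does not predict another's. Sharing agar reduces growth by itself, so we also need a non-antagonistic partner and, for judging the filamentous candidates, the pathogen facing itself.

Top places go to candidates that cripple recovery in one strain and outperform those baselines elsewhere. I'll check that none is a plant pathogen. Because an advantage for killers on plants is unproven, our best temporary suppressors should accompany them.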